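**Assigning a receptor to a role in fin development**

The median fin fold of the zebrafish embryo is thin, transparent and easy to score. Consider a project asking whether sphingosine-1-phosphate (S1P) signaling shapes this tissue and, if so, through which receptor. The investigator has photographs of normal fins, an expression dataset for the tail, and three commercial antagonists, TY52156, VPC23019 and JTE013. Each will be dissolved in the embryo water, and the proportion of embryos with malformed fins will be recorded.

Before any fin is scored, each drug's target must be established in the fish. Catalog descriptions refer to mammals, and all three can mislead here. TY52156, listed for S1PR3, behaves as a selective S1pr1 antagonist at 100 µM. VPC23019, listed for S1PR1 and S1PR3, seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. JTE013, listed for S1PR2, can be expected to resemble vehicle against S1pr2 overexpression at 50 µM. An investigator trusting the catalog could therefore credit S1pr3 with the work of S1pr1 and dismiss S1pr2 without ever having blocked it. Dropping to about 1 µM, as mammalian binding constants suggest, offers no assurance of selectivity or even activity.

The remedy is to create a defect with an excess of one known receptor and see which drugs prevent it.

1. Use the expression data to list the receptors in and around the fin fold.
2. Inject one-cell embryos with a single zebrafish receptor mRNA per group. Suitable starting amounts are 20 pg for s1pr2, 150–300 pg for s1pr1, and 300 pg for s1pr3a or s1pr5a. Titrate these, and any other receptor on the list, to a reproducible phenotype.
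3. Split each group among the antagonists and vehicle, and treat from 5.5 to 24 hours post fertilization. Fill in the entire grid, because testing only the advertised pairings conceals unexpected targets.
4. Calculate the fraction affected in each dish. Select a drug and concentration that reduce it, relative to vehicle, only for the receptor of interest.
5. Perform the fin experiment, and verify its conclusion genetically, for example by transient CRISPR knockout.

TY52156 is the sensible first choice for S1pr1, and VPC23019 for broad inhibition. Support for these choices is narrow and lacks binding measurements, which is another reason to run the grid. Lower doses may suffice, and JTE013 may act with other timing or readouts. Receptors that were omitted, or that give no scorable phenotype, remain unassessed.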